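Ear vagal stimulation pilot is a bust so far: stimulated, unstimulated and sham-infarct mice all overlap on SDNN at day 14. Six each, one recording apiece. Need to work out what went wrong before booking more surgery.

My best bet is that the measurement is too noisy to show anything yet. Unstimulated infarcts don't separate from shams, so there was no detectable deficit for stimulation to rescue. With six per group, you would only reliably detect a difference of about 1.8 standard deviations.

Start with the existing files, blinded. Plot the tachograms and check outliers against the ECG, because a few missed or ectopic beats can dominate SDNN. Exclude those intervals, average several quiet segments of equal length, and plot SDNN and RMSSD against heart rate. If shams and infarcts now separate, the problem was the analysis.

Next, consider recording conditions. Rates fixed above about 700 suggest restraint stress, while anaesthesia suppresses variability and cooling distorts it. If the mice are still available, habituate them for several days, then record them awake and warm on three mornings, allowing 10 to 15 minutes to settle.

If sham SDNN stays low, consider strain. Restrained C57BL/6 mice can have too little variability for infarction to lower. This may not hold in every lab, so record a few unoperated C57BL/6 × 129 F1 hybrids alongside yours. Switch only if their variability is severalfold higher, and allow for losing about half after infarction.

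Then confirm the infarcts by echo or histology. Small or missed infarcts may leave variability normal. If many scars cover less than about 30% of the ventricular circumference, work on ligature placement and set an early echo inclusion criterion before randomising.

Only then question the stimulation. In a few spare mice, look for a reproducible fall in heart rate during stimulation that is blocked by atropine, around 1 mg/kg intraperitoneally. If there is none, check contact, placement on the concha or tragus, and delivered current, although absent slowing doesn't exclude afferent activation. Controls need identical clips, handling and anaesthesia.

I'd book only a sham versus infarct comparison next, with repeated recordings at baseline and around days 7 and 14, and use its variance to size the treatment study. If large infarcts still don't separate, pilot telemetry, which may also show no deficit, or make ventricular function your primary endpoint.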